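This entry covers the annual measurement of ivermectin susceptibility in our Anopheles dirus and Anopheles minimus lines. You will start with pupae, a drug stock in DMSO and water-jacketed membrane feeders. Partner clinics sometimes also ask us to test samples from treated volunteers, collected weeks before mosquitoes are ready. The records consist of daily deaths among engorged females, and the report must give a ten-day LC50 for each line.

The meal and the adult diet need the most care.

1. **Arrange fresh whole blood.** At matched drug levels, plasma is less deadly to An. dirus and more deadly to An. minimus. Controls cannot expose this unexplained reversal, so never transfer a correction between species or predict one from protein binding or digestion.

2. **End vitamins 48 hours after emergence.** Provide 5% multivitamin syrup with 5% sucrose until then, and 10% sucrose afterward, changing cotton daily. This seems to reduce background deaths. Continuing until the fast can add roughly two thirds to the An. dirus LC50.

3. **Store clinic samples as plasma, frozen at collection.** Mosquitoes largely refuse thawed whole blood. Before feeding, add fresh compatible red cells to a hematocrit of 0.45 (0.35 for cattle). Meal concentration equals plasma concentration × (1 − hematocrit). Equivalence to fresh blood is unproven, so compare the two at matched, partly lethal concentrations in each line.

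4. **Dilute the stock in AB-positive human plasma in amber glass.** Mix one part into 99 parts blood. This plasma will not lyse donor cells, and saline in plastic can lose much of the drug.

5. **Feed females at 5–7 days old.** Give only water for the preceding 16–20 hours to encourage engorgement. Pilot the concentrations so that they span each line's response.

6. **Score engorged females for ten days.** Keep them on 10% sucrose so that vitamins are not reintroduced.

7. **Fit each line separately.** Use mortality = b + (1 − b) × C^h / (LC50^h + C^h), with concentration C, slope h and estimated baseline mortality b, which accounts for deaths unrelated to the drug.

8. **Initially keep part of the cohort on sucrose alone.** Confirm that early vitamins keep b low without materially moving the LC50. The survival benefit is uncertain, and these choices need rechecking for any new drug, syrup or species.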